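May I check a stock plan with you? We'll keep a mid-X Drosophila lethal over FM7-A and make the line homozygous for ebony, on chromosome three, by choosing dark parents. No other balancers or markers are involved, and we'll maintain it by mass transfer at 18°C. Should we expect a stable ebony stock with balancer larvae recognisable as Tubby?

The usual worry is confusion with Tubby on the third-chromosome balancer TM6B, but you aren't using a second balancer.

Fixing a marker in an established stock can also expose an unlisted dependency. FM7-A has one, because it is an X;4 translocation whose essential X tip and rDNA lie on an unmarked fourth. Making another fourth homozygous displaces that piece and kills the balancer males.

That requires selection on chromosome four, however, and yours is on three. Every surviving balancer father carries the small piece and keeps it in the stock, whatever his body colour. This is routine X balancing, for which FM7-A works. Choose your dark parents, transfer as usual, and expect a stable ebony line with Tubby balancer larvae.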